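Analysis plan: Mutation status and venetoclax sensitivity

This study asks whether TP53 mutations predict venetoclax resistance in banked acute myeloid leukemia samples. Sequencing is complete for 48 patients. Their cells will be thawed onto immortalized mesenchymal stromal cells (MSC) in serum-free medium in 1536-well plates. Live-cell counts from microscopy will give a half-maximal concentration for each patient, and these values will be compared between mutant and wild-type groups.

The genetic comparison depends on countable wells. Leukemia cells added in fresh medium can detach the stroma into mixed clumps that cannot be segmented. The resulting potency errors could hide or mimic a mutation effect, and discarding failed screens afterward could bias the cohort. We will therefore plate every sample in MSC-conditioned medium, regardless of pilot results, since even aliquots from one patient can behave differently.

1. Six days before thawing, we will seed separate MSC dishes in growth medium.
2. Three days before thawing, at about 70% confluence, we will rinse them with PBS and switch to serum-free screening medium.
3. One day before thawing, we will seed 900 washed MSC per assay well in 4 µL of fresh screening medium.
4. On thawing day, we will centrifuge the medium from the dishes and immediately suspend the leukemia cells in the undiluted supernatant at 2,500 cells/µL.
5. We will gently add 2 µL per well without removing anything, giving one third conditioned medium.
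6. After 24 hours, we will add drug in minimal volume, and we will image 72 hours later.
7. A reviewer blinded to genotype will inspect cocultures for holes and clumps before dosing and at readout, and check vehicle wells for low MSC counts and scattered replicates. Stroma-only wells cannot serve as this check because they stay intact. Strongly detached screens will be repeated.
8. We will fit vehicle-normalized curves for accepted screens and compare log half-maximal concentrations between genotypes, reporting the difference, its confidence interval and the failures in each group.

Support for this precaution is limited to one MSC line, and some failures will remain. We will first run several samples in both media. Where both monolayers hold, final viability and potency should agree about as closely as independent repeats do.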